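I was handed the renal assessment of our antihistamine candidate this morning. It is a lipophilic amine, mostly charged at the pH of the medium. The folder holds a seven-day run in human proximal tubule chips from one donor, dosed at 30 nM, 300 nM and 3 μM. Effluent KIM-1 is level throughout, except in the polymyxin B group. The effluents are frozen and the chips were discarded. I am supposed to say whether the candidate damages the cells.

I cannot answer yet, because nobody checked whether the cells survived. Polymyxin B proves only that its own kind of injury gets KIM-1 made and shed. Another compound can kill cells and still give no signal at a dose ten times higher. Such misses are sparsely documented, so I need to look before assuming either outcome.

I will repeat the full week with all doses and both controls, sizing groups from chip variability and adding donors if possible. At the end I will perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 for 20 minutes at 5 μL/min, then hold at 37 °C for 10 minutes. At least three random regions per tubule will give each chip's percent viability, 100 × (nuclei − dead cells) / nuclei.

A greasy cation may also stick to tubing or accumulate in cells. I need LC–MS/MS on feed, effluent and lysates, plus a cell-free chip for losses. Metabolites would demonstrate uptake even if no parent emerges.

Today's update will say that KIM-1 did not rise at nominal doses and injury is unresolved.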